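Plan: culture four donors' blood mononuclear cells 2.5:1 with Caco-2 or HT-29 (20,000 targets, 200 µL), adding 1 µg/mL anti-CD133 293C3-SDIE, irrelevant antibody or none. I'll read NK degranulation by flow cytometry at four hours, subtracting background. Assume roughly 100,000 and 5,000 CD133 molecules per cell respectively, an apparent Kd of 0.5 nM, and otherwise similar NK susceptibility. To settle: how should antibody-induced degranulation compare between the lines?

Antibody-induced degranulation should be clearly higher against Caco-2 than against HT-29. HT-29 should give a smaller response, possibly close to background in weaker donors, and the irrelevant antibody should add little with either line.

The comparison depends on whether 1 µg/mL coats both lines equally completely, particularly whether Caco-2 could use up the antibody. For an IgG of about 150 kDa, this dose is roughly 6.7 nM, or 8 × 10^11 molecules in 200 µL. The 20,000 Caco-2 cells carry about 2 × 10^9 CD133 molecules in total, and the HT-29 cells about 1 × 10^8. Antibody is therefore in roughly 400-fold excess even over Caco-2, and the free concentration barely changes. Fc receptors on 50,000 mononuclear cells are also too few to deplete it appreciably.

Without depletion, fractional occupancy depends on concentration and affinity, regardless of antigen density. It is approximately 6.7/(6.7 + 0.5), or 93%, on both lines. That gives roughly 93,000 occupied sites per Caco-2 cell and 4,700 per HT-29 cell, preserving the twentyfold difference. The single concentration is adequate, and more antibody would add very little binding.

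A denser coat of Fc clusters more CD16a at each contact, so more NK cells cross the threshold for granule release. With susceptibility otherwise similar, this favours Caco-2. The degranulation ratio need not be twentyfold, because the response has a threshold and a plateau, and the SDIE substitutions improve recognition of sparsely coated targets.

For the readout, measure the percentage of CD107a-positive cells among live CD3-negative, CD56-positive lymphocytes. Subtract each donor's no-antibody value separately for each line, then compare the lines within donors. Absolute responses will vary among the four donors, but the ordering should be consistent.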